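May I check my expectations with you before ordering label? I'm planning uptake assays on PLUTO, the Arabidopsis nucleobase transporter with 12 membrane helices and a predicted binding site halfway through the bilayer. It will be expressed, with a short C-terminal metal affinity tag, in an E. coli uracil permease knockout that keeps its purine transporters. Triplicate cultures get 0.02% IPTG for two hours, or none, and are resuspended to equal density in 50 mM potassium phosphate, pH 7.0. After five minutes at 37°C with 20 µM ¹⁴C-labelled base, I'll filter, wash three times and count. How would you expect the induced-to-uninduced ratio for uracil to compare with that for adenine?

The ratio depends on how much PLUTO adds compared with what the cells already take up, so I'd start with the two backgrounds. For uracil, the host's main route is gone. Uninduced cells should show only a little uptake from diffusion, minor routes and any leaky expression. PLUTO transports uracil with an affinity in the micromolar range, so induction should add a clear signal at 20 µM on top of that small baseline.

For adenine, the host still has its own high-affinity transporters, and salvage enzymes trap the incoming base as nucleotide. Uninduced cells should therefore collect plenty of label in five minutes. PLUTO carries adenine too, but its contribution sits on a much larger baseline. Purely as an illustration, adding ten units to a background of one gives a ratio of eleven, while adding ten to a background of twenty gives 1.5.

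Could the tag upset this by hindering folding or movement? It is short and sits at the end of the chain, outside the bilayer, well away from a binding site halfway across the membrane. Such tags are usually tolerated. The same tagged protein also handles both substrates, so a partial loss of activity would pull both ratios towards one while preserving their order. To change the comparison, it would have to nearly abolish transport or selectively spoil uracil recognition, and nothing here suggests either. I'd keep the construct as it is.

So I expect a clearly higher induced-to-uninduced ratio for uracil, plausibly severalfold, although the exact size depends on expression. The adenine ratio should be much closer to one, even if its raw counts are higher, because the host's purine uptake masks much of PLUTO's contribution.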